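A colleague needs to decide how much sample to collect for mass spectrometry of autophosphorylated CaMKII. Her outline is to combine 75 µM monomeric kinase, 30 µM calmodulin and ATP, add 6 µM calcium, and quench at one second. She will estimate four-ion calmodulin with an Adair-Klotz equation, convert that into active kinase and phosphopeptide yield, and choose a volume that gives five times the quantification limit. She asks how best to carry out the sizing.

The yield estimate needs replacing before you choose a volume. At limiting calcium and one second, letting only equilibrium four-ion calmodulin bind can predict roughly 100 times more phosphorylation than lobe-by-lobe kinetics. If the lower prediction were right, a fivefold margin could leave you well below the quantification limit.

Model zero, one or two ions on each lobe, with all nine forms present both free and on the kinase. Use mass-action rates consistent with dissociation data and microscopic reversibility, and make all calcium-containing species share the 6 µM you add. Set phosphorylation within pairs to about 1 per second for four-ion calmodulin, and 10 to 20 times lower for one loaded lobe. Take the whole scheme, because the shortcut bundles several assumptions and repairing one may leave a gap.

Multiply the predicted one-second phosphokinase concentration by your fractional peptide recovery, then divide the amount you need by that product to get the volume. Since absolute yields need checking against measurement, run one pilot at that volume and size the series from it.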